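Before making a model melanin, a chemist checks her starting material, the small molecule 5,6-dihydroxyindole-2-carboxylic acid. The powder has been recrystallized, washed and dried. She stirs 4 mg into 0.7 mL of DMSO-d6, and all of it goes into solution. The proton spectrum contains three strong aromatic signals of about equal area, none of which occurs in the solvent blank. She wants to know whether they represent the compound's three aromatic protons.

Signal area follows the amount dissolved. Suppose a powder contains a freely soluble impurity at mass fraction c, and a fraction f of its main component dissolves. Their mass ratio in solution is c/[f(1 − c)], so the impurity is enriched by 1/f.

For washed neuromelanin, f is roughly 0.05. Traces are magnified about twentyfold, which is why assignments require repeated extraction of the pellet and diffusion measurements.

Her powder dissolved entirely, so f = 1 and nothing is magnified. She can assign the three signals to her compound as usual, using their shifts and integrals.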